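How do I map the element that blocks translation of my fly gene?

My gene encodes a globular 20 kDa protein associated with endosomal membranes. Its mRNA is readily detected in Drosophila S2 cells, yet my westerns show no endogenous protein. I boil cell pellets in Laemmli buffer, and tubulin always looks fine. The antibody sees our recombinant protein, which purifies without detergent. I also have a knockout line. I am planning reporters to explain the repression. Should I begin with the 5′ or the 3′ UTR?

Begin by checking that the protein is really missing. Your case for repression depends on boiled samples, and boiling in SDS can abolish the signal of a membrane-associated protein, including a small, globular one that purifies without detergent. Tubulin may survive regardless, and a visible recombinant standard does not show that a trace of native protein survives heating in lysate.

The decisive experiment compares the same extract with and without heat.

1. Harvest parental and knockout cells and sonicate them on ice with protease inhibitors. Until now, you have relied on boiling to help break cells and stop proteolysis.
2. Add reducing Laemmli buffer and dispense each lysate into matched aliquots.
3. Incubate one at room temperature for 10–15 minutes and another at 95 °C for 5 minutes. You can include a third at 37 °C for 10 minutes. These are customary starting values rather than optimised ones.
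4. Put recombinant protein through the same treatments.
5. Load everything promptly on a single gel, with equal lysate amounts, and blot as usual.
6. Identify your band by its disappearance in the knockout. Do not rely on the ladder, because unheated proteins can migrate anomalously.
7. Continue with the condition that gives the strongest specific signal. If boiling does just as well, retain it.

A specific band confined to unheated lysate means your earlier blots were false negatives, and there may be no repression to map.

If all conditions are blank, examine an unboiled membrane fraction and titrate recombinant protein into unboiled lysate to find your detection limit. Report "not detected" at that limit, which still does not demonstrate repression. Overexpressing a tagged copy may give a signal, but it cannot establish native expression, and the excess may spill into the soluble fraction.

Evidence for heat loss in proteins like this comes from one bacterial protein with one antibody. Aggregation is a plausible but unproven explanation, so let your own paired lanes settle the matter before you clone reporters.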